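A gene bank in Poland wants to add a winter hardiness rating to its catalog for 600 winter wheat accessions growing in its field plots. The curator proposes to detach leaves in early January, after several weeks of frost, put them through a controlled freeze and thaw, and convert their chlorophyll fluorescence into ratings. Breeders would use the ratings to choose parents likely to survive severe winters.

1. Why not sample as usual, once frost has hardened the plants?

December and January leaves mostly predict survival weakly, even after substantial frost. February leaves do better, possibly because natural freezing gradually acclimates their photosynthetic membranes.

2. Could agreement among fluorescence parameters vouch for January's ratings?

No. Those correlations do not consistently identify predictive runs.

3. What should the curator do?

Late-winter prediction ranges from moderate to strong, which suits broad ratings. She should collect in mid to late February and catalog hardiness classes from those leaves.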